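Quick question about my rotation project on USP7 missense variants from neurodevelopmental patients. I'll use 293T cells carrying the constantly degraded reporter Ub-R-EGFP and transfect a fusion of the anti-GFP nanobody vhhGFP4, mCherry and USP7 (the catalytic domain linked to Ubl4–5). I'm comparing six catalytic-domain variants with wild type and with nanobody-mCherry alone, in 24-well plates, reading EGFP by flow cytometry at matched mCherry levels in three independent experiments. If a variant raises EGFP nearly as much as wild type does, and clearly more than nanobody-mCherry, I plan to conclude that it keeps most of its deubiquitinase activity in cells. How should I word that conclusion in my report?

Wild type and variants share the same nanobody, reporter and host cells, and matching mCherry deals reasonably with differences in expression. Nanobody binding can itself alter GFP fluorescence or turnover, but nanobody-mCherry covers that. Endogenous USP7 is present throughout, and three independent experiments are adequate for seeing large differences.

The more serious issue is something all the USP7 fusions have in common. The nanobody holds an overexpressed enzyme tightly against its substrate, so a variant that binds ubiquitin poorly may be rescued by the high local concentration. Even a slow enzyme need only remove ubiquitin before the proteasome commits to degradation. Once it wins that race, EGFP approaches a ceiling set by synthesis and dilution, and further activity adds little. A variant with a small fraction of normal activity could thus look nearly wild type, with both controls behaving perfectly. Examining low-mCherry cells would not reliably fix this, since lowering expression reduces the fraction of reporter bound without changing the local concentration within each complex.

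The negative control also differs from the fusions by more than catalysis, because it lacks the whole USP7 portion. That added bulk could obstruct ubiquitination, or bind and shield ubiquitin chains, raising EGFP without cleavage. A catalytically dead fusion would reveal this, although it would not make the readout proportional to activity. The construct also omits the TRAF-like domain and Ubl1–3, so it says little about how the full protein handles its natural substrates.

Write: "When tethered to Ub-R-EGFP, the variant's catalytic domain–Ubl4–5 fusion raised reporter levels nearly as much as wild type. This assay may saturate and does not exclude a substantial loss of deubiquitinase activity." Include a catalytically dead C223S fusion before attributing the rise to catalysis. Masking by the tether is a risk I cannot quantify, but I am sure these data alone would not justify "keeps most of its activity".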